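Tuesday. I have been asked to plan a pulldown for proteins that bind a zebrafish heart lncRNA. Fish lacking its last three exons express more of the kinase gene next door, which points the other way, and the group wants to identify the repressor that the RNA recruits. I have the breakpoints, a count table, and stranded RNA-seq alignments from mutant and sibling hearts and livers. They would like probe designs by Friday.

This project assumes that the RNA represses the kinase, but counts cannot tell me that. The deletion removed any termination signals in that segment, on both strands. An unannotated antisense RNA that used to stop there could now run into the kinase and inflate its counts, despite the divergent orientation.

So my first job is to plot unique heart reads by strand, through both flanking genes, in both genotypes, with the axis low enough to show faint signal. I will mark real starts and ends, then follow anything that keeps its promoter but loses its end.

If something extends, I will compare genotypes in retained windows on either side of the deletion. Dividing reads by window kilobases and millions of mapped reads will show whether it could plausibly supply the kinase's gain. Strand-specific RT-PCR can confirm continuity.

I don't know how common this is, since the evidence is thin, but looking is cheap. An extension would make me propose restoring a terminator before buying probes. Without one, I still need to separate RNA, transcription, and DNA effects.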